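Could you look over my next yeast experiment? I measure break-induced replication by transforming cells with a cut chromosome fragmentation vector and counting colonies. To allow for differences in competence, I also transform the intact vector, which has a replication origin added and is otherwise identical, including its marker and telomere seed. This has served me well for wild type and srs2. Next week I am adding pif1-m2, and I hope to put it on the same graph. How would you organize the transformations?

Change your competence control before you add that strain. An origin-containing circle with a telomere seed can produce no colonies in pif1-m2, although it has no break to repair. Heavier plating may not help. You would either divide by zero or divide by a depressed count and understate the repair defect.

Get an ordinary CEN/ARS plasmid with your marker and no telomeric repeats. From each batch of cells, transform one aliquot with 100 ng of it and another with 100 ng of cut vector. Pilot the dilutions, since this plasmid may give more colonies than you are used to. Correct both counts for the fraction plated, then divide cut-vector colonies by control colonies.

Repeat wild type and srs2 this way too, with at least three independent experiments. Your old points cannot share the graph, because switching controls shifts the ratios.

The evidence comes from one vector in S288C, so check your old circle alongside, plating the whole mutant transformation undiluted. If it alone fails, and only in pif1-m2, that suggests plasmid incompatibility and tells you nothing about repair.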